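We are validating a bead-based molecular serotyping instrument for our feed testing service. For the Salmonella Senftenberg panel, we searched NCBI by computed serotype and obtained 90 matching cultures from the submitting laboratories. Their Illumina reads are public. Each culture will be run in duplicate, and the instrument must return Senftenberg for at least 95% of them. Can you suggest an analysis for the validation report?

Verify the panel before judging the instrument. Although you are testing cultures, their expected names still come from stored software calls. Repeating those calls locally can overturn a few percent, often in favour of one relative, which is enough to threaten your pass mark. The rate for Senftenberg needs checking directly.

Assemble the reads and run SeqSero2 yourself, adding SISTR on assemblies and bettercallsal on reads. Tabulate pairwise agreement and note which antigen each conflict involves. Hold back suspected mixtures flagged by multiple serovars and quality warnings.

For each conflicting group, build a tree of fliC or fljB for flagellar differences, or rfb for O differences. Include undisputed panel members and laboratory-confirmed references. Also cluster core genome MLST profiles and pangenome content. Do not substitute SISTR's cgMLST serovar label, which can give an antigenically distinct neighbour the name Senftenberg.

Remove groups when the fresh calls, locus tree and clustering jointly reject that name, regardless of the bead result. Treat similarity-only renamings as unresolved and calculate the pass rate both ways. Since you hold cultures, confirm representatives with antisera.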